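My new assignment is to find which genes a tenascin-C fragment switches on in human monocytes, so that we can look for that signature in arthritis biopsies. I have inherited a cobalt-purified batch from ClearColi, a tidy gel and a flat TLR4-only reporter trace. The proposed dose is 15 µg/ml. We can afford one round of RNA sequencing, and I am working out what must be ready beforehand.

Sequencing will record responses to everything in the tube. That flat trace cannot exclude bacterial lipoproteins, so I could end up searching biopsies for a contaminant's signature. I still need polymyxin B resin.

I will dialyze into phosphate with 150 mM NaCl at pH 7.4, adjust to 1 mg/ml and keep an untreated aliquot. Per milligram, I need 200 µl of resin, washed twice with endotoxin-free PBS, and 8 hours of constant mixing at room temperature. These conditions are lightly tested, so I will check stability and recovery at small scale. Then come bead removal, sterile filtration, requantification and freezing.

My check must use THP-1 NF-κB reporters given TLR4, MD2 and CD14, because lipopeptide sensitivity alone could falsely reassure me. I will titrate both samples at matched concentrations around 15 µg/ml alongside buffer, ultrapure LPS and lipopeptide, using 50,000 cells in 100 µl and reading live-cell fluorescence 24 hours later.

Anything above buffer means fresh resin or mammalian production. I will also reserve sequencing libraries for an identically treated empty-vector control.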